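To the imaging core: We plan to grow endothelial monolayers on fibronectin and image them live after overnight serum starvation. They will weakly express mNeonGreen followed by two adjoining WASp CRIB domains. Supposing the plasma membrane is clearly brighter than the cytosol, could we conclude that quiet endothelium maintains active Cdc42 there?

Not from that image alone. You would be inferring activity from the location of a duplicated binder, and duplication can turn a faint side affinity into stable attachment. WASp has such a possible side partner in phosphoinositides, so you could credit Cdc42 with a border that the probe produces by itself.

Directly repeated WASp CRIB domains mark the membrane of unstimulated HeLa cells even under a weak promoter, probably through lipid binding. That mechanism is untested and the observation covers one construct, so endothelium needs its own check.

Please bring a single-domain fusion, a CRIB–fluorescent protein–CRIB sandwich and dimericTomato–CRIB. In HeLa, the last two partly avoid prelocalization while responding more than one domain does. We'll image each at rest against free fluorescent protein, reject those with strong borders, and test whether the others relocate when Cdc42 is activated.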